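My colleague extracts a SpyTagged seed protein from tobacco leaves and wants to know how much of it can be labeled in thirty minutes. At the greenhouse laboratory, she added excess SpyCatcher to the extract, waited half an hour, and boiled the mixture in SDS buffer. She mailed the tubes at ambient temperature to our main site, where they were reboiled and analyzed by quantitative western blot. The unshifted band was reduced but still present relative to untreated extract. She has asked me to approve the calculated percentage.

I can approve it only as an upper bound. The tubes traveled with free SpyCatcher and unreacted tag together, and boiling does not seem to end their coupling reliably. Some SpyCatcher may refold in transit. Reboiling on arrival cannot reverse the resulting covalent bonds.

The best remedy is to do the timed reaction where the gel is. With the tank ready, she should add SDS buffer at thirty minutes, heat at 95 °C for five minutes, and start electrophoresis immediately. The labeled fraction is 1 − U/U0, using the unshifted signals from the reaction (U) and equally loaded untreated extract (U0).

Little is known about how large the effect is under shipping conditions, so mailing needs its own validation. She should compare a fresh portion of an incomplete reaction with a portion that has made the whole journey. She should also denature extract and SpyCatcher separately, mix them, and run that control both fresh and shipped. Mailing is acceptable only if the reaction values match within replicate variation and the control shows negligible conjugate.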